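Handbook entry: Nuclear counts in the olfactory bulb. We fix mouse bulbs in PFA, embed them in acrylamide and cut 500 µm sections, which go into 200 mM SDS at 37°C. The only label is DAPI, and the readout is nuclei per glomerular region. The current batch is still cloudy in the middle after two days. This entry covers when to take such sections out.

1. Check the label. Antibody labeling under these conditions is best after one to two days and reaches less deeply by three, probably through epitope damage, so antibody depth profiles should set clearing time. DAPI binds DNA and needs no epitope.
2. Continue clearing until transparent, as usual, because cloudiness obscures deep nuclei.
3. Wash, stain and confirm that central nuclei are distinct, so that they can be counted.
4. If you ever add antibodies, test their timing yourself, because results differ between labs.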